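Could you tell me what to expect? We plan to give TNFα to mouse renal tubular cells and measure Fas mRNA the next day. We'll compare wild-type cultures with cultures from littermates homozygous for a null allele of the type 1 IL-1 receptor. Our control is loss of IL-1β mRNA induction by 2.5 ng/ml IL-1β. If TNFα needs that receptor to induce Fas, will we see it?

You are confirming an interruption with one response and drawing conclusions from another. That can mislead when some signal gets through and the second response needs only a trickle. With the antagonist anakinra, for example, IL-1β mRNA can drop tenfold while Fas stays fully induced, probably because Fas saturates at a much lower ligand dose. An antagonist therefore has to be calibrated on Fas itself.

That problem requires some working receptors, however, and your null cells have none. However sensitive Fas is, it can receive nothing by that route.

If the receptor is required, expect Fas induction to disappear in the null cultures. If induction matches wild type, these cells can manage without it. Run the comparison as planned, measuring each genotype against its own untreated baseline.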